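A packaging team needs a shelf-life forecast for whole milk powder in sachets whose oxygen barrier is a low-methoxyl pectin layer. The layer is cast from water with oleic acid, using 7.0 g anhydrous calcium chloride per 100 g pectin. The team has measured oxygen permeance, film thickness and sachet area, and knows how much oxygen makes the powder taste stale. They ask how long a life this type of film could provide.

First remake the film with equimolar calcium propionate, using 7.0 × 1.68 ≈ 11.8 g of the anhydrous salt per 100 g pectin. Forecasting from the chloride film alone may understate the achievable life, for the following reason.

Acid equilibrium makes the ratio of charged to uncharged carboxyls 10^(pH − pKa). The charged fraction is therefore f = 1/(1 + 10^(pKa − pH)), with pKa near 3.5. Chloride takes the casting pH to roughly 3.5, giving f = 0.5. Propionate accepts protons and takes it to roughly 4.8, giving f = 0.95. Calcium links charged groups, which probably explains why less oxygen crosses the resulting film.

Oxygen enters at a rate K × A × Δp, for permeance K, area A and oxygen pressure difference Δp. A tolerable uptake Q is thus reached at approximately t = Q/(K × A × Δp).

K cannot be calculated from f, and not all laboratories find an improvement. Measure replicates of both formulations at storage humidity, multiply permeance by measured thickness, and divide by design thickness. Use those values of K for the forecast.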